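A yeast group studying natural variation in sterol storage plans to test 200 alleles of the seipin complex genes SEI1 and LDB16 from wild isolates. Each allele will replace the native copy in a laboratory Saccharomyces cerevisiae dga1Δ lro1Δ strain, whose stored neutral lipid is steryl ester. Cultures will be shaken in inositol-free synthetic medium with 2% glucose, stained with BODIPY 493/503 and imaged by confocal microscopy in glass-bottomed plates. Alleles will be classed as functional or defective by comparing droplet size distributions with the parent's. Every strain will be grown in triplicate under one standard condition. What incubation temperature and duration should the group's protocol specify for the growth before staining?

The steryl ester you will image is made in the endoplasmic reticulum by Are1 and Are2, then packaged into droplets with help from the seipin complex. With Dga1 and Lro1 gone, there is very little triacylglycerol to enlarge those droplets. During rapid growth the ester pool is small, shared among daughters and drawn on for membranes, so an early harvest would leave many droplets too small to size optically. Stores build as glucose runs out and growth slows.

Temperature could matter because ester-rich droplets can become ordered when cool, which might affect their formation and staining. Would a complete seipin null look clearly different from the parent at your chosen temperature? These cells do form stainable droplets at 30°C, so ordering does not prevent imaging. But you need a broad enough range of sizes to distinguish alleles, and a small lipid store may compress that range badly.

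Physical arguments about ester packing cannot select the right condition. A small amount of experimental data on ester-only yeast is what indicates that nulls look only mildly abnormal at 30°C, while a day at 37°C gives more ester, more droplets and a clear mixture of tiny and supersized ones in mutants. Whether fluidity contributes is unsettled, as warming changes several aspects of lipid metabolism. You could confirm the contrast with just the parent and a deletion strain grown at each temperature. A day is enough to reach stationary phase, so longer incubation is unnecessary.

Specify 37°C for 24 hours with shaking, from an OD600 of about 0.1, to reduce the risk of calling defective alleles functional. Include a null in each batch, and flag poorly growing strains, whose droplets could reflect heat sensitivity.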